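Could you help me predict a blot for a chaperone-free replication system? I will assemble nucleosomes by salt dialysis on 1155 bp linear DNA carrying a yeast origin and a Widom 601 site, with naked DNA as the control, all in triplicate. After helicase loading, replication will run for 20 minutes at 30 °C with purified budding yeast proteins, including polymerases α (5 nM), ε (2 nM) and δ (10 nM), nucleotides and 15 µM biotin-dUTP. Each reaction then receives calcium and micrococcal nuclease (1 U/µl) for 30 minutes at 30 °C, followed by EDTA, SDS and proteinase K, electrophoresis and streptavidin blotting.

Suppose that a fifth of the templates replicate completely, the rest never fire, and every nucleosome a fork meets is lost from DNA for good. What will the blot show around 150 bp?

The blot detects only biotinylated DNA. Replicated molecules carry biotin but have lost their nucleosomes, so the nuclease destroys them. Unfired templates yield protected fragments of about 150 bp, but these are unlabelled.

Could polymerase ε, still present during digestion, label those fragments' ends? It needs a 3′ hydroxyl, whereas micrococcal nuclease leaves 3′ phosphates. Proofreading would first have to remove that block, beside a histone core and with added calcium hindering synthesis, while abundant nuclease keeps trimming exposed ends. Appreciable labelling is therefore unlikely.

Expect essentially no biotin band around 150 bp, just as with naked DNA, although a total DNA stain would show mononucleosomal fragments from the unfired chromatin.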